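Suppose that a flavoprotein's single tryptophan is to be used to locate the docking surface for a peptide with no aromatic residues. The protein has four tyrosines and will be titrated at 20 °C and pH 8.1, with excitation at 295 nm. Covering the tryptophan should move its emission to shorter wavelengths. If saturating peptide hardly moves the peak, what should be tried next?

Before another surface is chosen, notice that a local event is being inferred from the whole molecule's light. When other sources overlap the reporter, their emission can dilute its response or even cancel it. Gels of silk and tissue matrix illustrate this: new crosslinks add fluorescence while the matrix loses its own, possibly through oxidation, so the reaction is underestimated.

Here the extra source could be tyrosinate. Certain protein tyrosines have a pKa of 7-8, far below the usual 10.5, and probably contribute a band at 340-345 nm. Such a band would hold the peak near the partly exposed position, and the correct docking surface might be abandoned.

Excitation at 295 nm does not exclude ionized tyrosine, so the next sample should be a tryptophan-free variant. Record it with and without peptide, keeping concentration, pH and settings unchanged. If it emits appreciably, incorporate 7-azatryptophan at the original site, check activity and binding, and repeat the titration at 310 nm, scanning the band around 380 nm.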